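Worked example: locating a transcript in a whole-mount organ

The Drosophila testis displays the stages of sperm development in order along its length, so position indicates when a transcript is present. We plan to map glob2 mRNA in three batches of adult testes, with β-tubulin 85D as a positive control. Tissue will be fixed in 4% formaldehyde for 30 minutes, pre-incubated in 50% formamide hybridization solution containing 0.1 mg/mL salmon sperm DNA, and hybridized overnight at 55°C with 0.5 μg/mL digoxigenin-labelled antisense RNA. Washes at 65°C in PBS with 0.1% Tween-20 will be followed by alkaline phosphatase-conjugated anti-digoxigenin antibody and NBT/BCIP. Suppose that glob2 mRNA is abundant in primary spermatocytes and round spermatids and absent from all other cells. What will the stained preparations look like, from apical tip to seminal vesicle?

I first want to know whether anything besides glob2 mRNA could make this tissue purple. NBT/BCIP responds to any active alkaline phosphatase, including the fly's own. But that enzyme would have to survive formaldehyde, a night in 50% formamide at 55°C and washes at 65°C. I expect very little to remain, far too little to rival an abundant transcript.

Next I consider sticking. Sperm nuclei contain basic proteins that could bind RNA, and packed tails could trap antibody. However, the salmon sperm DNA occupies nucleic acid binding sites and carries no digoxigenin, while Tween reduces protein adsorption. The PBS washes lack formamide, but their modest salt and high temperature make them stringent enough to remove poorly matched probe while sparing long RNA duplexes. Background might give a faint tint after prolonged development, but it is unlikely to mimic strong, stage-restricted cytoplasmic staining. A sense probe would show its level.

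Fixation also crosslinks the sheath and could slow probe entry. Still, thirty minutes is mild, Tween and hot formamide help permeabilize the tissue, and spermatocytes lie just beneath a thin wall. Failure of access would also show up in the β-tubulin 85D control.

I therefore expect the stain to follow the transcript. The extreme apical tip, containing the hub, stem cells and spermatogonia, will be pale. A short way behind it, blue-purple cytoplasmic staining will begin in the primary spermatocytes and continue through the round spermatid cysts. It will fade as spermatids elongate, leaving the tail bundles, basal coiled region and seminal vesicle essentially unstained, as the sheath will be. Because tail bundles run back alongside younger cysts, I expect some pale streaks within the stained zone and an uneven basal boundary. The tubulin control should likewise spare the tip and stain from the spermatocytes onward, possibly persisting further into elongation.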